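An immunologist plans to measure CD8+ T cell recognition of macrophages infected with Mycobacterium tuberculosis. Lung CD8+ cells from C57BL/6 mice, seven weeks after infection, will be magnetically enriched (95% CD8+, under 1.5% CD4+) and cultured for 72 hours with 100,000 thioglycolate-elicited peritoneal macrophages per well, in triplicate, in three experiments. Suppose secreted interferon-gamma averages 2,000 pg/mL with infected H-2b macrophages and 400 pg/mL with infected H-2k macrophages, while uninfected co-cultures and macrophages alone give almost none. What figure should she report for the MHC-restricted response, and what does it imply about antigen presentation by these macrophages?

She should report about 1,600 pg/mL of MHC-restricted interferon-gamma, or 80% of the total. This implies that infected macrophages present bacterial antigen on MHC class I well enough for at least some lung CD8+ T cells to recognise them.

The T cells were primed in H-2b mice, so H-2k macrophages cannot display the peptide-MHC complexes they were raised against. The 400 pg/mL therefore estimates the background driven by infection-induced cytokines such as IL-12 and IL-18, and is subtracted from 2,000. The nearly blank controls show that alloreactivity, spontaneous release and the macrophages themselves add little.

Could residual CD4+ cells be responsible? They are outnumbered more than 60 to one, so they would need to secrete over 60 times as much per cell to supply even half the signal. Both subsets come from the same infected lungs and are rich in effectors, and even a tenfold advantage would give the CD4+ cells only roughly 14%. The response can reasonably be attributed to the CD8+ cells.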